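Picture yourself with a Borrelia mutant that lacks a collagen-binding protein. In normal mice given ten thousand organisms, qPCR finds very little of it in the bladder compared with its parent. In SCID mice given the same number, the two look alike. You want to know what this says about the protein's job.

So far, it says very little. In a host this permissive, ten thousand organisms may be enough for a poor colonizer to draw level. Run both strains in SCID mice at one thousand alongside ten thousand. A tenfold drop can uncover a gap of one or two orders of magnitude, though support for that is slim and your pilot must settle it. If the parent infects dependably and the mutant falls behind, confirm with fresh mice and a complemented strain. You will then know that adaptive immunity cannot be the whole explanation.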